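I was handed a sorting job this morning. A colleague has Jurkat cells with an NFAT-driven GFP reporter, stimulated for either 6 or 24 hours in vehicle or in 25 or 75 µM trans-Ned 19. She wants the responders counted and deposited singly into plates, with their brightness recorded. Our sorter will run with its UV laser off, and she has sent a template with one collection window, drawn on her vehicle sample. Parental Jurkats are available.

My first concern is that single window. Trans-Ned 19 is excited at around 350–365 nm, so I am tempted to assume we are safe, but it can appear in the GFP channel with UV off. Nonresponders could slide into the window as the dose rises, and I would deposit them as responders on every run. I cannot regate a cell once it is in a well. The warning rests on one laboratory's experience, so I need to see what our sorter does.

First, I will ask for parental cells in all six combinations of dose and time, stimulated and washed just like the reporters.

Second, I will run those before sorting, at the final detector settings, and look for compound signal in every channel we use.

Third, and most importantly, I will start each collection window at the 99.5th percentile of its own parental sample. The reporters given 75 µM for 24 hours get the window from parental cells given 75 µM for 24 hours. Her template stays only if the negatives do not move.

Fourth, I will subtract the matching parental median from the recorded intensities on a linear scale, since true responders carry the drug too.

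Fifth, I will check the counts. Applying her original window to each treated parental sample gives the false-positive fraction, f. From the reporter fraction in that same window, I calculate (observed − f)/(1 − f). Provided real responders clear the window, this should land near my count from the new windows. If f climbs as much as her positives do, background could account for the whole rise.

Finally, I will ask her to track proliferation, because this range can slow division in mouse T cells and may do so here. Any effect left over needs an independent readout and a second antagonist, such as BZ194 at roughly tenfold higher concentrations.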